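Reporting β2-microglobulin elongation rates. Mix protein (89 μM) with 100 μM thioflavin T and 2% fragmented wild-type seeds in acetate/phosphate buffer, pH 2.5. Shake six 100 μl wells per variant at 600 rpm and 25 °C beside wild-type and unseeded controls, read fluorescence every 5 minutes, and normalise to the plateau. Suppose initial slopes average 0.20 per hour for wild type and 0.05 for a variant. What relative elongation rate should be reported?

Let's put the timescales side by side. Slopes of 0.20 and 0.05 per hour imply characteristic times of about 5 and 20 hours. Could the dye lag behind assembly? It would need to take hours, whereas thioflavin T binds within roughly seconds, well inside our five-minute interval.

Could it run out? We have 100 μM dye against 89 μM protein, with roughly one site per several subunits at most, so free dye remains in excess. If variant fibrils are brighter or dimmer, plateau normalisation cancels that. We do need a real plateau, which could take roughly 60 hours for the variant if the approach is exponential.

Next, we check the number of growing ends. Both reactions receive the same seeds, about 1.8 μM in monomer equivalents. Shaking can create more ends, but initial slopes mostly precede that multiplication, and our unseeded wells will reveal any competing nucleation. In the first hour we consume only about 20% and 5% of the convertible monomer, so there are plenty of early readings before depletion matters.

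We should report 0.05/0.20 = 0.25 relative to wild type, meaning that the variant elongates wild-type seeds about four times more slowly under these conditions.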